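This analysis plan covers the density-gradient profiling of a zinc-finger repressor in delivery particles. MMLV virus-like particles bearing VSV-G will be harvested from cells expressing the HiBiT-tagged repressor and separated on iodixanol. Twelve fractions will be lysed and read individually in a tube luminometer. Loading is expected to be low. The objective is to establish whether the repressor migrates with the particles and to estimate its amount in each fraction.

The primary comparison will be against corresponding fractions of untagged particles. The particles themselves can yield lytic signal, so a luminescence peak at capsid density could appear without any repressor. Buffer or fractionated untransfected medium would not expose this.

Three independent preparations containing tag-free repressor will be produced, concentrated and fractionated in parallel. Every fraction will be assayed by p30 ELISA. Tagged and untagged fractions will be read neat and diluted tenfold and hundredfold in one session, with identical incubation times, buffer tubes and standards.

For each particle-containing fraction, specific signal will be S = T − U × (Pt/Pu), where T and U are buffer-corrected tagged and untagged readings within the linear range, and Pt and Pu are the respective capsid inputs.

Detection will require S to exceed three standard deviations among untagged preparations at that input. Only qualifying fractions will be converted to amounts, and the rest will be recorded as undetected above particle background. Weak peaks will require confirmation by a repressor immunoblot.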